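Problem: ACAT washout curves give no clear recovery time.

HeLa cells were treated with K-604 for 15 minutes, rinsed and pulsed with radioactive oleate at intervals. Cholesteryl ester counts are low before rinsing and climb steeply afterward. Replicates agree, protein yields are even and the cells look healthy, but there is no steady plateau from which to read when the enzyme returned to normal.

Cause: Even brief inhibition leaves a backlog of cholesterol near ACAT. Rinsing releases a burst of esterification that exceeds vehicle and overstates recovery.

Remedy: Prepare CHAPS lysates at each time and dilute 10 µL into 100 µL phosphatidylcholine/taurocholate micelles carrying excess cholesterol (1.8 mM). Measure cholesteryl ester formed from labeled oleoyl-CoA over ten minutes at 37°C, per milligram of protein. Recovery is complete when activity matches vehicle harvested alongside it.

Check: K-604 inhibition outlasts the detergent and dilution, so unrinsed cells should yield lysates with dose-dependent suppression.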